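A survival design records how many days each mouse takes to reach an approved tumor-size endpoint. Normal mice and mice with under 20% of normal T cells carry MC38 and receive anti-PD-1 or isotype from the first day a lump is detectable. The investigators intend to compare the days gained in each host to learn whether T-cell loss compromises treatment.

Pilot anti-PD-1 alone in both hosts at several sizes, including 100–200 mm³, adding chemoradiotherapy beforehand only if none separates them. The reasoning follows from how days are gained.

1. Benefit reflects T-cell supply only when supply limits tumor control.
2. Tiny tumors demand little, so both hosts can gain time.
3. Larger tumors respond in some laboratories. Elsewhere neither host gains, which again hides any difference.
4. There, giving every arm chemoradiotherapy probably releases antigen, making T-cell expansion limiting, so only normal hosts gain from blockade.

Step 4 has sparse support; test it before committing a full cohort.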